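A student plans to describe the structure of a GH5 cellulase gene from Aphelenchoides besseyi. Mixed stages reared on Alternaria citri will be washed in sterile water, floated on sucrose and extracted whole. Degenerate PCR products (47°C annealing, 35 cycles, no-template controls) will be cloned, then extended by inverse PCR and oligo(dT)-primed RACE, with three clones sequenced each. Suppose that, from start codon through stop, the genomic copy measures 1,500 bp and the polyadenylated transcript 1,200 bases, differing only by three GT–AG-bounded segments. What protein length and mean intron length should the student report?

If this description turned out wrong despite clean no-template controls, I would suspect that the student had accurately sequenced another organism's gene. Those controls detect contaminated reagents, but cannot see DNA that arrives with the worms.

I think first of bacteria, which can survive washing and sucrose flotation, often carry GH5 cellulases, and could be amplified by degenerate primers at 47°C. But a bacterial source would have to explain three GT–AG segments removed precisely from a polyadenylated transcript. Bacteria have no spliceosome. Oligo(dT) might occasionally prime on a bacterial RNA, but it could not produce those three splice junctions. I can dismiss that explanation, even if the gene's distant ancestry is bacterial.

The food fungus is harder to exclude, since Alternaria has cellulases, spliceosomal introns and poly(A) tails. Washing and flotation should leave mostly nematode material, and these worms feed through a stylet, so they do not swallow whole hyphae. Residual fungus would have to supply the degenerate product, the inverse PCR flanks and the transcript. That is possible with specific primers, although I consider it the less likely source. Comparing the sequence and its flanks with fungal and nematode sequences should reveal it, and a PCR on fungus alone would be a cheap confirmation. It would change the species attribution while leaving the measured lengths intact.

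Both measurements run from start codon through stop, so I have no untranslated regions or tail to subtract. The 1,200 bases make 400 codons, one of which is the stop, and the remaining 300 bp of genomic sequence is shared among three introns. The student should report a predicted protein of 399 amino acids, before any signal peptide cleavage, and a mean intron length of 100 bp.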